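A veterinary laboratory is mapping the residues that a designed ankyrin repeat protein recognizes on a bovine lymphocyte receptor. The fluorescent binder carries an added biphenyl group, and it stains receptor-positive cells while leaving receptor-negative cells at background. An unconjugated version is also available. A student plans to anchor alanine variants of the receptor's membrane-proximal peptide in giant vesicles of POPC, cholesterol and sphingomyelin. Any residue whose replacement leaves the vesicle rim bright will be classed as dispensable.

**Question 1. Why might a bright rim give the wrong classification?**

The biphenyl group may hold the binder on the lipids even after an essential residue is lost. Cholesterol favors this kind of binding, probably because its small headgroup exposes hydrophobic sites. Receptor-negative cells offer no guarantee, as they carry a hydrated glycocalyx that probably keeps the conjugate away. Copying their lipids leaves out that barrier.

**Question 2. What must the student do before mapping anything?**

The student must establish a polymer coat that silences peptide-free vesicles. For x between 0 and 5, combine x mol% DSPE-PEG2000 with 0.4(100−x) mol% POPC, 0.4(100−x) mol% cholesterol and 0.2(100−x) mol% sphingomyelin, swapping a little POPC for lipid dye. Expose each preparation to the conjugated and unconjugated binders separately under assay conditions, such as 250 nM for 15 minutes.

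Image 20 or more vesicles per condition at the equator and divide membrane intensity by background. Undetectable binding gives 1. The correct x is the smallest at which the conjugate drops to the unconjugated binder's background, likely 2–3. Each new lipid blend needs its own titration.

**Question 3. How should the mapping then be run and checked?**

Add each anchored peptide to the PEG-containing lipids in organic solvent, beginning at one per 250 lipids, and electroform. Test both binders on intact peptide, no peptide and the alanine variants. Blank vesicles should stay dark, and losing critical residues should now remove the signal. The intact and blank results should agree with receptor-positive and receptor-negative cells.

Also prepare intact peptide in PEGylated POPC, which may need 5 mol% PEG-lipid. This positive control helps because an unconjugated binder can fail to reach a properly incorporated epitope in a thick, stiff membrane.

The recipe has support from only one Fab, so these controls must validate it for this scaffold. Vesicle affinities may still differ from those on cells.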